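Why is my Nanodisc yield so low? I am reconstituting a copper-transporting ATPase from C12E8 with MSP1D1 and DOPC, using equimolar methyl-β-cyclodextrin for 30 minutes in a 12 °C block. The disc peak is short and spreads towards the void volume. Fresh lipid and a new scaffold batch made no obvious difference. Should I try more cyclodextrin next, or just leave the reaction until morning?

I would try neither until you have raised that block to 30 °C. A short, broad, early peak is what cool assembly with cyclodextrin tends to produce. You are well above DOPC's phase transition, but that alone is not enough. The probable explanation is that cyclodextrin takes up detergent quickly and the lipids need warmth to keep pace. Waiting longer is unlikely to help, and surplus cyclodextrin can pull lipid out of the discs.

Give the mixture 5 minutes to reach 30 °C before adding your equimolar cyclodextrin in one shot. Mix straight away and allow 10 minutes for a 100 µl test or 15 for a millilitre. Then go cold: spin for 20 minutes at 100,000 × g and 4 °C, and run a detergent-free column.

This behaviour was established with empty discs, so try an aliquot first and compare the 280 nm traces. To check for heat damage, dissolve the discs again in detergent with substrate and compare turnover per enzyme with your stock. Low activity in intact discs may only reflect the lipid.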